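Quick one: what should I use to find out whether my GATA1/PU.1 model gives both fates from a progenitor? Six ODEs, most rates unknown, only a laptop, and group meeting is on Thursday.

Use random parameter sampling with many starting conditions, in whatever already runs your model. Starting fresh, I'd choose Python with Tellurium, which is fast enough for six ODEs on a laptop. You're looking for parameter sets with two stable states, one GATA1-high and one PU.1-high, both reachable from the progenitor.

Scale concentrations to remove what parameters you can, then draw about 2,000 sets, with unknown rates log-uniform from tenfold below to tenfold above your best guesses and any Hill coefficients between 2 and 4. Run each from about ten starts, including both extremes, for 50 lifetimes of the slowest species. Time 50 sets first so you know the batch will finish overnight. Group the endpoints and confirm stability by checking that the derivatives vanish and the Jacobian's eigenvalues all have negative real parts.

For each set with both fates, start 100 runs near your progenitor state, with modest coexpression and around 10% random variation, and count where they end. Start any other species already present in progenitors at their steady state, solved for each set with GATA1 and PU.1 held at progenitor levels, since building up from zero could tip the outcome. Avoid exactly equal starts in a symmetric model, because they can sit on the dividing line and mimic a stable progenitor. If there really is a stable third state, you'll need a signal pulse or a parameter change to drive commitment.

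If nothing is bistable, try symmetric parameters with strong cross-repression and self-activation, and put the thresholds below the maximal protein levels. Check the structure too, since simple mutual repression without cooperativity or another source of steepness generally won't switch. An empty search doesn't prove that bistability is impossible.

COPASI can do the scan if you'd rather avoid code, while XPPAUT is better for mapping the bistable range after Thursday. For the meeting, show trajectories splitting in the GATA1 versus PU.1 plane and the fraction of sets giving both fates, along with the ranges you sampled.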